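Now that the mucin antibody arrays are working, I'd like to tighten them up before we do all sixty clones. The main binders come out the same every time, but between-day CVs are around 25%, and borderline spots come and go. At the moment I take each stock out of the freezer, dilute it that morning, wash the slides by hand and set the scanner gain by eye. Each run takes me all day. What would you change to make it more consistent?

I'd start by fixing the scanner gain and ending the repeated thawing, since both are nearly free. With the main binders already reproducing, the assay is sound, and 15 to 20% between days is a reasonable goal.

1. Choose one laser power and gain that keep your strongest binder just below saturation, and warm the scanner up for 15 minutes. If you need more range, scan every slide at the same two settings.
2. Thaw each stock once more and make single-use aliquots, ideally at 0.5 mg/mL or above in low-binding tubes. Add 0.2 M trehalose or 1% BSA before refreezing, since freezing IgG in plain buffer can create false spots. Don't count on that to undo earlier damage, so check borderline spots that matter against a never-frozen prep. For work finishing within a month, 4 °C with 0.02% azide is also fine. Spin before use, and avoid pipetting less than 2 µL.
3. Use one lot of slides, blocker and secondary for all sixty clones, and aliquot the secondary too.
4. Time the washes, for example three five-minute washes in PBS with 0.05% Tween at a fixed volume and shaker speed. Weak binders dissociate during washing, so this matters most for borderline spots. An automated washer is worthwhile if you can borrow one.
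5. Keep incubation times and temperature constant, never let wells dry, and scan promptly, especially with Cy5, which ozone degrades.
6. Put a reference antibody at a nonsaturating concentration and a secondary-only well on every slide. Normalize to the reference, and repeat slides where it shifts more than twofold.
7. Define positive, equivocal and negative ranges in advance. Spots near any cutoff will always flicker, so test each clone at two concentrations, such as 1 and 10 µg/mL, and calculate CVs only well above background.

To shorten the day, lay out dilutions in a 96-well plate the afternoon before, in buffer with 1% BSA, refrigerate it, and load with a multichannel.

Before committing, run three clones on three days, with two slides each day. Disagreement within a day points to washing or printing, whereas shifts between days point to reagents, temperature or scanning.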